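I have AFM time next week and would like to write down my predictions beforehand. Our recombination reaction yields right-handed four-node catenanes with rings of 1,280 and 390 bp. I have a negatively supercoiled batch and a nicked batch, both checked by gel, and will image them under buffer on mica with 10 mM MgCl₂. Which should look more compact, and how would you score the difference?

Predict more clustering in the nicked batch, provided few plectonemes survive your deposition. Check that first by imaging supercoiled and nicked unlinked plasmids in your buffer. Expect the supercoiled ones to lose most of their crossings as writhe shifts into twist.

That loss undermines the familiar rule that supercoiled means compact. Right-handed linking adds positive writhe, so a nicked large ring can form a loop with the small ring around it. Negative supercoiling works against this loop and favors open shapes. The explanation is not independently confirmed, although your construct closely matches the one geometry known to behave this way.

Sort all molecules into open, taut, bow-tie, clustered or unclassified forms by counting crossing regions and their branches. Compare those proportions before discarding anything untraceable.

Assess topology separately on well-spread molecules, using 0.5–1 nm pixels and a length tolerance of about 7%. The duplex with the broader height profile at half maximum passes over. Distrust crossings where 1 − (smaller width / larger width) falls below about 0.26, and see whether flipping the weakest alters your assignment.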